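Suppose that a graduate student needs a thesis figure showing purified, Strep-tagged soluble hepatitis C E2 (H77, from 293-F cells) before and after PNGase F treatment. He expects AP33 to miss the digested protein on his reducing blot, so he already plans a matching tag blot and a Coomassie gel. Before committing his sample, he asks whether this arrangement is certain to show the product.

**1. Which parts of the outcome can he count on?**

AP33 will show the untreated E2 and leave the PNGase F lane empty. This happens with soluble H77 E2 from 293-F cells even though the antibody's binding requires no glycan. He can also rely on Coomassie staining, where an adequately loaded band moves from roughly 65 kDa to roughly 35 kDa and stays visible.

**2. Is the tag blot equally certain?**

No, although it is the right probe to try first. The AP33 signal may vanish because digestion converts Asn-417, next to the antibody's contacts, into aspartate. In that case a distant tag should still be detected. But that cause has not been demonstrated, and if the stripped protein transfers badly, the tag signal will suffer too. The stained gel depends on neither transfer nor an antibody, which makes it his most dependable evidence.

**3. How should he run the experiment and choose the figure?**

He should prepare equal amounts of E2 in three tubes, leaving one untreated, taking one through the digestion without enzyme and digesting the third. Part of each goes on the Coomassie gel, alongside a matching quantity of PNGase F alone. That extra lane matters because the enzyme migrates close to 35 kDa and could pass for the product.

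He should then load the three samples in duplicate on a second gel, transfer it without staining and cut the membrane between the sets. One half receives AP33 and the other receives the tag antibody.

A digested band on the tag half alone shows that E2 reached the membrane and AP33 failed to recognize it. If both halves lack a product that the stain shows, transfer is the next thing to examine. He should go ahead, make the Coomassie gel his main panel, and add the paired blots if the tag reveals the band.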